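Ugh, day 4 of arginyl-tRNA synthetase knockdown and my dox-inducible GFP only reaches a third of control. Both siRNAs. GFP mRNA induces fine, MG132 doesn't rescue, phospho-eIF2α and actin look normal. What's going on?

Most likely the knockdown has made charged arginyl-tRNA limiting, so translation has slowed. Normal mRNA and no MG132 rescue point to synthesis, and agreement between two siRNAs argues against an off-target effect.

Your normal markers don't exclude a global defect large enough to explain the whole drop. Phospho-eIF2α reports only one route to inhibition, and actin is long-lived and will look even when you load equal protein. Even short-lived proteins such as REDD1 can look normal after days of synthetase depletion, possibly because degradation adapts. Newly induced GFP exposes what the cells can make now.

To see whether the defect is global, pulse with 1 µM puromycin for 30 minutes on days two, three and four, then blot for puromycin and normalise to total protein. Include non-targeting, cycloheximide and no-puromycin controls. A weaker smear confirms a general reduction. In that case, titrate cycloheximide to the same deficit for four days, refreshing it daily, and see whether GFP falls as far. Puromycin can also label stalled chains, so follow a normal smear with AHA or HPG labelling. If that is normal too, suspect selective pausing at GFP's arginine codons and compare a synonymously recoded reporter.

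For direct evidence, measure tRNA charging by periodate treatment and qPCR or an acid-urea Northern, keeping the RNA cold and acidic during extraction. Rescue by siRNA-resistant synthetase, but not a catalytically dead version, would tie it to charging.

If GFP is only your tool for measuring something else, induce on day two or use less siRNA, and normalise to a control reporter induced over the same window.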